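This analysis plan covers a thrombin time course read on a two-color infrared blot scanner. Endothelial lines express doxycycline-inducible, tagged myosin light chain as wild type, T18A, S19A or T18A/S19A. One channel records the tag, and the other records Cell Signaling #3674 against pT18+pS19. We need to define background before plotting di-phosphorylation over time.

Background will come from T18A/S19A alone. Averaging all the mutants could subtract real signal, because membrane-bound S19A reacts with #3674 when only T18 is phosphorylated, whichever detector is used. Wild type and S19A should therefore fluoresce in that channel, with T18A and the double mutant dark.

We will plot S19A as T18 mono-phosphorylation once a Phos-tag blot places it beside the one-phosphate band of identically tagged wild type. Existing evidence does not predict its brightness. Each construct needs this direct check, since native extracts and microscopy can both suggest strict di-phospho specificity.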